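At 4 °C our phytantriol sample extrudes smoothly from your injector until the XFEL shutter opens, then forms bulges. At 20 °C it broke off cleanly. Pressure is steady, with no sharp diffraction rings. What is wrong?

Possibly nothing. My best bet is that the colder, stiffer stream no longer breaks cleanly where the beam hits it, so sample piles up. Steady pressure argues against a clog, and the lack of sharp rings against ice or crystallised lipid.

Bulges put more crystals in the beam, so hits can rise enough to give more indexed frames overall, even though overlaps lower the fraction that index. That isn't certain for phytantriol, so compare indexed frames per collected frame at both temperatures. If yield and resolution hold up, keep collecting, and try multiple lattice indexing before diluting.

If they suffer, I'd try these in order:

1. Raise the sheath gas gradually to pull the damaged end away, backing off if the stream whips. Clean any lipid off the tip first.
2. Increase the flow by half, then to double, so successive hits land further apart. Lowering the repetition rate tests the same thing without using more sample per minute.
3. Move the interaction point 50 to 100 µm further from the tip, especially if the bulges reach back to the nozzle.
4. Attenuate two- to fourfold. If only this helps, local heating or gas formation is the likelier cause, so use the highest transmission that runs smoothly.

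Record video as the shutter opens, since a bulge that grows over several pulses suggests accumulation, while swelling after one suggests a bubble. Keep the beam attenuated while first adjusting the position, as blobs can scatter strongly.

If nothing works, warm in steps of about 4 °C and collect at the lowest temperature that gives a good indexed yield.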